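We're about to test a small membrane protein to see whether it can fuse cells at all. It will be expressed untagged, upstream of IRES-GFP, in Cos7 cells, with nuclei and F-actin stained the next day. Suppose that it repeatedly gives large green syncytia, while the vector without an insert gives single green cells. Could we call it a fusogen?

You would be judging a protein from a construct that also carries a reporter, and such passengers can mask low activity. IRES-GFP, for unexplained reasons, can make a weak fusogen look inactive even in green cells, which is why negatives need retesting with the untagged gene expressed alone.

That mistake requires fusion to have gone unseen, though, and yours would be plain to see. The empty vector would show that neither the cassette nor the transfection produced it. Clear positives from reporter constructs are sufficient to establish the ability to fuse, which is all you're asking. So yes, go ahead with this plasmid, and on that result report that the protein fuses Cos7 cells.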